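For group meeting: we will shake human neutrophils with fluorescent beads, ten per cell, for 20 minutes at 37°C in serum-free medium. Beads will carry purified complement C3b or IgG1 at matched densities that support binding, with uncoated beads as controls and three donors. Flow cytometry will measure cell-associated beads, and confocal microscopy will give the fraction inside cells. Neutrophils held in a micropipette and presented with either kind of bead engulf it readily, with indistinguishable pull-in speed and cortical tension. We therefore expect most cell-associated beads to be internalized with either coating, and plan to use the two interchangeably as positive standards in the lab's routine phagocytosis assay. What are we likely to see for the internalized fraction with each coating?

The internalized fraction depends on whether a bound bead triggers engulfment. Both coatings support binding, and confocal microscopy separates attached from enclosed beads, so neither poor attachment nor surface fluorescence is the main concern. Twenty minutes should also suffice, since engulfment takes only minutes once started.

The coatings differ in how they start it. IgG1 clusters Fcγ receptors, which signal for ingestion in resting neutrophils. C3b binds mainly CR1, which tethers particles well but generally needs a separate activating signal to support ingestion. Matching the coating densities does not remove that difference.

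Serum-free medium keeps the coatings defined, but it also withholds a source of activating C5a and the factor I that converts C3b to iC3b, the ligand for CR3. Shaking supplies collisions and some shear, but cannot be relied on to activate freely suspended cells.

The micropipette result appears to show that no extra signal is needed. However, a pipette also aspirates the cell, stretches its cortex and holds it against glass, while the bead is placed in deliberate contact. Deformation and surface contact can prime neutrophils, so the measurement may itself supply the stimulus that C3b lacks. Moreover, pull-in speed and cortical tension describe engulfment already under way. They can be identical even if the two coatings have very different chances of initiating it in suspension.

The expected result is therefore that most cell-associated IgG1 beads will be inside, while a substantially smaller fraction of C3b beads, probably a minority, will be internalized. Flow cytometry could nevertheless look similar for both. The size of the gap is unmeasured, and priming during cell isolation could narrow it in some preparations.

The comparison should be run as designed, with IgG1 beads alone adopted as the positive phagocytosis standard and C3b beads treated as a binding control.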